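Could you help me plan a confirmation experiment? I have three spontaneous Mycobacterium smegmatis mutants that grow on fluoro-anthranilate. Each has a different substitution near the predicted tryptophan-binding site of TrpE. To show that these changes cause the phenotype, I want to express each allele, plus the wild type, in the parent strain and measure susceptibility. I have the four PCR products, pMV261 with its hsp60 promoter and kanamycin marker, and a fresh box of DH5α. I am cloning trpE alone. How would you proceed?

What stands out is that your substitutions probably abolish feedback inhibition, and your promoter is constitutively active in E. coli. With that combination, DH5α may deliver the wild-type plasmid and not one correct mutant. The suspected cause is chorismate depletion or anthranilate buildup. Cloning trpE alone and plating on rich medium should not reassure you, and screening harder is unlikely to help. I would send the mutant ligations directly into your parent strain.

Start by making that strain electrocompetent. Then ligate the inserts directionally, with a vector-only reaction alongside, since every empty clone costs time in mycobacteria. Your wild-type plasmid can take the ordinary DH5α route.

Exchange the mutant and vector-only ligations into water and electroporate the bulk of each. Reasonable initial settings are 2.5 kV, 25 µF and 1,000 Ω with 0.2 cm cuvettes. Ligated DNA transforms inefficiently, so after recovery put every drop on 25 µg/mL kanamycin. Colonies should take three to five days.

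Let the vector-only plate guide how many you pick. Use PCR spanning a junction between pMV261 and the insert, because internal primers would also amplify the native gene and would not reveal orientation. From positives, amplify the promoter and all of trpE for restriction digestion and sequencing. Resist moving the plasmids into E. coli for cleaner DNA, as they would face the same selection there.

Finally, measure fluoro-anthranilate susceptibility in tryptophan-free medium. Feedback-resistant alleles are dominant, so they should protect the cells despite the chromosomal copy. Extra wild-type trpE should resemble empty pMV261.

I should add that the basis for this is a small amount of qualitative work in BCG, and your alleles may differ. You can find out by putting the remainder of each ligation into DH5α. Getting only the wild type points to selection against the mutants, and any stray mutant clone needs complete sequencing. If even the wild type fails, troubleshoot your ligation and cells first.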